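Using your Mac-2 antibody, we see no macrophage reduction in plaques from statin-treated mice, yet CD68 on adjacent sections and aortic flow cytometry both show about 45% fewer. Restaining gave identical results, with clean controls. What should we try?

The reduction is probably real, since two independent methods agree. Mac-2 detects galectin-3, which only some plaque macrophages express. These are the likely explanations, in order:

- A larger share of the remaining macrophages is Mac-2-positive. Negative macrophages accumulate as plaques advance, and statins can reduce them, so Mac-2 tends to undercount most in untreated mice.
- Other plaque cells are maintaining the signal. Modulated smooth muscle cells express galectin-3 and can persist as macrophages decline. Check for a leukocyte marker.
- Extracellular galectin-3 is being measured. The protein is secreted and can remain in matrix and necrotic debris. Exclude acellular regions and count nucleated cells.
- The signal is saturated. Heavy DAB or a generous threshold makes sparse and dense infiltrates look alike. Try three or four further twofold dilutions, with fixed development or exposure times.

The quickest test is to co-stain for Mac-2, CD68 and CD45 with DAPI in four or five mice per group, using three matched levels each. Add ACTA2 in a spare channel or on the next section. The common Mac-2 clone M3/38 and CD68 clone FA-11 are both rat antibodies, as are many CD45 clones, so use direct conjugates or different host species.

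Counting blind across whole plaques, calculate each mouse's fraction of CD68-positive cells that carry Mac-2. A roughly 1.8-fold rise with treatment would cancel your 45% reduction.

If the fractions are similar, score the Mac-2-positive, CD68-negative regions. Nucleated cells lacking CD45 point to a stromal source, while signal without cells points to extracellular protein. If the markers overlap closely and the reduction appears after dilution, saturation was responsible. Absent ACTA2 does not exclude smooth muscle origin, because modulated cells often lose it, and some also acquire CD68.

Before cutting anything, check that both stains were analysed with the same plaque outlines and denominator. If plaques shrank, absolute positive area could fall by 45% while the percentage stayed level.

If co-staining is ambiguous, nuclear PU.1 gives a cleaner myeloid count in crowded lesions. Meanwhile, use CD68 and flow as your macrophage readouts and report the Mac-2-positive fraction separately as a measure of phenotype.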